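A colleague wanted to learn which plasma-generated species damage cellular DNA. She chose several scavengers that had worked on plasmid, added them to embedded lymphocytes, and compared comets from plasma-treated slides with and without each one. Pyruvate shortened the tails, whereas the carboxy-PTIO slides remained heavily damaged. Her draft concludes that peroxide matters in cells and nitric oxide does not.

The nitric oxide conclusion is unsupported, because no cells received scavenger without plasma. Carboxy-PTIO can itself produce around 60% comet damage in lymphocytes, exposed or not, despite protecting plasmid. Reports are few and differ across cells and assays, some finding it benign, so she needs her own check.

She should incubate unexposed cells with each scavenger and solvent under the exact assay conditions, beside buffer and a positive control. Anything that raises the baseline needs a lower dose or shorter incubation, retested on plasmid, or else replacement.

Next she should run zero and several nonsaturating exposures in three or more independent experiments and inspect the raw curves. One that begins high and never climbs implicates the reagent. Only with low, matching baselines should she calculate protection as 1 − (S − S₀)/(V − V₀), where S and V are exposed scavenger and vehicle scores and the subscript marks unexposed ones. The peroxide claim also needs independent confirmation.

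Meanwhile, the draft should call nitric oxide's cellular role undetermined and acknowledge possible reagent damage.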